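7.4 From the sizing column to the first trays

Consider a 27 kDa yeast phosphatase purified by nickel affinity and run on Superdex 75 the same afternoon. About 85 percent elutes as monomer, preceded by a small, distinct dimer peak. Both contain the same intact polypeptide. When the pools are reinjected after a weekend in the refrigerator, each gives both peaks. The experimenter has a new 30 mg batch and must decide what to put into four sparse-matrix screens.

Neither taking the tall peak nor combining the two is a safe choice. Peaks resolve because exchange is slow, so newly eluted pools are different samples. Only one may crystallize, and it may lose that ability as it re-equilibrates. Nor need the dimer remain scarce, since a few cold days can make it predominant.

Separate and screen 18 mg now. Store the other 12 mg at 4 °C and several mg/mL, because dilution favours monomer. Inject a fixed amount daily for three days or more, dividing the dimer area by the sum of both areas. An overnight test can miss most of the rise. Once the value levels off, prepare plates, fractionate, omit the valley and immediately give both species identical screens at equal mass concentration and temperature. Flash-freeze leftovers, and check a thawed aliquot on the column.

Waiting is pointless if the ratio never moves, and harmful if aggregates build up or protein is lost. This practice rests on little evidence, and some proteins will crystallize as monomers, which is why both forms are tested.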